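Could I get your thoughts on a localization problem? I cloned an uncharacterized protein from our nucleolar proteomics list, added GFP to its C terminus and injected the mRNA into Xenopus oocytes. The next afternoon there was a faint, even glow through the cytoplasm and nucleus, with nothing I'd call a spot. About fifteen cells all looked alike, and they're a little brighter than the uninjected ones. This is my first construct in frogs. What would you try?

My best bet is that you have too little fusion protein to see a pattern yet. Oocytes accumulate protein slowly, and yolk both autofluoresces and hides the nucleus, so faint nucleoli are easily missed in an intact cell.

I'd check that the RNA is capped and runs as one band, inject 10 to 20 ng, and look after two and three days at 18°C. Inject siblings with fibrillarin-GFP as a positive control. Dissect the nuclei under mineral oil, which retains soluble protein, and find the nucleoli by DIC before switching to fluorescence.

Run an anti-GFP blot on about one oocyte's worth of extract too, since it separates the main possibilities:

- A weak or absent band means poor expression. Check the Kozak sequence and reading frame, and use pCS2 or add a poly(A) tail.
- A band near 27 kDa suggests free GFP from cleavage or internal initiation, which would spread through both compartments. Change the linker or move the tag.
- A good full-length band with no nucleolar signal may mean that the tag interferes with targeting. Try GFP at the N terminus or a small HA tag. If the fusion reaches the nucleus and fibrillarin works, first try the same RNA in embryos (100 to 500 pg at the one- or two-cell stage, imaged after gastrulation). Some true residents fail to accumulate in an oocyte's already assembled nucleoli, probably because their binding sites are filled and exchange slowly.

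If both orientations express well and stay diffuse, test them in the cell type used for your proteomics. The protein may need a partner that frogs lack, or it may have been a contaminant on the list.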